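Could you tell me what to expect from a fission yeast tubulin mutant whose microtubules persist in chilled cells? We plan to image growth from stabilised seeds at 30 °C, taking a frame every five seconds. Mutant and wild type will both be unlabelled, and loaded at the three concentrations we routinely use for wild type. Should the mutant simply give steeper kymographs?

Dye damage is the usual concern in such movies, but your tubulin carries no dye. I would think harder about borrowing one protein's concentrations for another that may assemble more readily. Growth on a template needs enough subunits to extend it, yet few enough that they don't assemble by themselves, and stronger association can lower both limits.

Cold resistance hints at such a change. At your routine loading, the mutant might crowd the field with polymer or leave the seeds bare, and you could write off an active protein. This is a suspicion for your particular tubulin, which dilution will test.

Confirm the wild-type range, then dilute the pure mutant from there to well below it, going past threefold even though wild type would no longer grow. Wherever growth is measurable, collect rates at several concentrations. If the two ranges don't overlap, compare the fitted slopes of rate against concentration.

If nothing works, try a 1:1 blend against pure wild type at matched totals, although this fallback has little evidence behind it. Choose totals whose wild-type half cannot grow alone, verify that in a separate chamber, and report any rates as the blend's.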